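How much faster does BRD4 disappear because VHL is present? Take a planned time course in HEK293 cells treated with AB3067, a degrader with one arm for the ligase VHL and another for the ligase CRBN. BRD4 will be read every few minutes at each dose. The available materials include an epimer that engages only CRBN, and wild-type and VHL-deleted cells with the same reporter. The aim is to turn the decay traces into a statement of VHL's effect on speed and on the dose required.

Compare AB3067 with itself, in cells with and without VHL. The reason follows from what sets each trace.

Early loss is roughly exponential, so the fraction remaining is exp(−kt). The rate k depends on the compound, its dose and the ligases present. At a given dose, define four rates:

a: parent, wild type.
b: parent, knockout.
c: epimer, wild type.
d: epimer, knockout.

The net speed gained from VHL is a − b. The epimer ignores VHL, so c ≈ d, and the usual subtraction becomes

a − c ≈ (a − b) − (d − b).

It therefore understates the gain by any advantage the epimer has through CRBN alone. It is valid only if b = d across doses, meaning that the knockout curves overlay.

AB3067 fails that condition in HEK293 cells. Its epimer is more potent with or without VHL, whereas deleting VHL halves the parent's maximal rate and weakens its potency by tens of times.

Collect 24-hour traces at threefold dilutions from 5 pM to 3 µM, and plot a and b against dose. Since a clone can have quirks of its own, restore VHL if feasible. Report the parent's changes in maximal rate and half-maximal dose.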